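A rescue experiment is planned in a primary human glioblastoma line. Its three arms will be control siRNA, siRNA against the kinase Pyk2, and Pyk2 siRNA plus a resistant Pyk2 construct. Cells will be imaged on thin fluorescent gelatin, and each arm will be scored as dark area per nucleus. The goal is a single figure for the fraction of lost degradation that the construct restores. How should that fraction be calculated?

Call the true digestion scores C for control, K for knockdown and R for rescue. The restored fraction is (R − K)/(C − K).

A brightness threshold, however, counts missing gelatin however it went missing. In some primary human glioblastoma lines, Pyk2 siRNA causes cells to pull, fold and tear the coating. If tears add t to the knockdown score alone, the calculation becomes (R − K − t)/(C − K − t). The denominator shrinks, and a partial rescue could look smaller or disappear. There is no established value of t to subtract.

So first examine raw gelatin and actin images from all three arms, plus a cell-free coverslip, remaking the coating if that is torn. Look for sharp gaps adjoining bright folds. If there are none, use the ordinary scores. Otherwise, outline the damage blind and calculate the fraction with and without it, keeping one threshold and counting nuclei only in the regions scored. Record the torn area and share of cells excluded, and report both fractions if their conclusions differ. If tears and digestion are inseparable in any arm, give no rescue fraction.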